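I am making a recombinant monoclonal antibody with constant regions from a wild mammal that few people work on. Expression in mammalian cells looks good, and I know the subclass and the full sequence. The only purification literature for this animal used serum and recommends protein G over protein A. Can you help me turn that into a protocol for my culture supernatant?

Base the resin choice on your own Fc first. Serum may hold several subclasses with different preferences, and copying its protocol can exclude a resin that suits yours. Flying fox serum IgG favours protein G, for instance, yet recombinant black flying fox IgG1 can be purified on protein A too.

1. Search for binding information on your exact subclass.
2. If there is none, align your Fc with human IgG1. Compare the residues that touch proteins A and G at the CH2–CH3 junction. A few substitutions in a mostly conserved footprint should not deter you.
3. If the protein A site looks conserved, run a small portion on that resin, well below capacity. Wash at pH 7.4, elute at pH 3.0, neutralise promptly and exchange into PBS. Protein G usually requires stronger acid.
4. Examine the heavy chain in load, flow-through and eluate, since free light chain can mimic failed capture. Move to protein G if much intact antibody passes through.

Sequence only predicts binding, so let this pilot decide, and confirm size and antigen binding before scaling up.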